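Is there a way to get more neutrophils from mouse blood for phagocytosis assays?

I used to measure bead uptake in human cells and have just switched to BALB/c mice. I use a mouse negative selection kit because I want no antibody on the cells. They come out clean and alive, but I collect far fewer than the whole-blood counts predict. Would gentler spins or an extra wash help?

Best answer: Probably not much. In mice, platelets often stick to neutrophils, and the kit likely pulls those aggregates out. Washing leaves them attached, so remove platelets in the animal instead. Once your ethics protocol covers it, give about 2 µg/g of platelet-depleting anti-GPIbα intravenously, then bleed several hours to a day later. You might collect two to three times as many cells. No downstream effects have been reported, but support is limited, so first compare recovery, activation markers and bead uptake with mice given an isotype antibody.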